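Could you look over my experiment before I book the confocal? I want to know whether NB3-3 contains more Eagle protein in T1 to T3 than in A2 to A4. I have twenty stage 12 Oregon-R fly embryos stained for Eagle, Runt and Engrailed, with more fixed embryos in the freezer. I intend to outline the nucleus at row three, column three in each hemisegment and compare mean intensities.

Stain your spare embryos for Eagle, Msh, Engrailed and Deadpan before measuring anything. Your outlines would capture NB3-3 in the abdomen but a different neuroblast in the thorax. Thoracic hemisegments have five Eagle-positive cells to the abdomen's four, and the additional one, tentatively named NB3-4, sits exactly where you plan to measure. None of your current stains distinguishes it from NB3-3.

In the new stacks, use Deadpan to leave out progeny, then exclude the Engrailed-positive pair, NB6-4 and NB7-3. You should have three candidates per thoracic hemisegment and two per abdominal one. Measure only the Msh-negative candidate. In the thorax, it lies just lateral to the Msh-positive NB3-4. The other Msh-positive cell, anterolateral to your target, is NB2-4. Ems antibody on a few extra embryos will confirm your choice of NB3-3.

As a control, verify that A2 to A4 have no Eagle and Msh double-positive neuroblast medial to NB3-3. The fifth cell has little independent confirmation so far, so tally how often you can resolve it, and report markers alongside cell names.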